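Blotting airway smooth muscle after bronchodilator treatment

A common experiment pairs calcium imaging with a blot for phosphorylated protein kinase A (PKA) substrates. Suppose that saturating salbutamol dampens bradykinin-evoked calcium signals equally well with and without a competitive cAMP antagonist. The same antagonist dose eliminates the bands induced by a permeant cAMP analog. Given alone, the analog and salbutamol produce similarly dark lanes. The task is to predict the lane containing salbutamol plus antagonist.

Expect a partial loss of signal. Calcium suppression may require only one small, saturated PKA pool, so it can survive while phosphorylation falls across the many pools that a blot sums. Predicting an unchanged lane wrongly assigns one readout's reserve to another. Normalize to loading, then calculate inhibition as 1 − (rise above basal with antagonist)/(rise above basal without it). Evidence for this pattern is narrow, so run matched salbutamol curves for both readouts. A function with little reserve may follow the blot closely.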